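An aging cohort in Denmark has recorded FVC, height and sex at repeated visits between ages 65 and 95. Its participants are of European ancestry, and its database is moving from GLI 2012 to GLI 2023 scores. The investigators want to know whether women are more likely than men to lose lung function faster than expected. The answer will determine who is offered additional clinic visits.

Estimate the sex difference under both GLI 2023 and GLI 2012 Other before allocating any visits, because the reference's own slope enters every participant's trend.

To see why, let V be measured volume and P predicted volume. Percent predicted is Q = 100V/P, so Δlog Q = Δlog V − Δlog P. A flatter reference makes the same lungs appear to deteriorate faster.

Now suppose that reference groups share a log age curve f(a), with offsets d. Given one weight w per group and n(a) people in an age band, a group's share is s(a) = w × n(a) / Σ[w × n(a)]. The weighted mean log volume is f(a) + Σ[s(a) × d]. If groups with larger lungs gain share with age, the second term rises and masks some decline. Height and age terms are also estimated anew, so the old predictions set no ceiling.

This appears to happen in GLI 2023, whose oldest data are dominated by Europeans. At average height, its FVC passes the 2012 European value at around 78 for women and 91 for men, after which switching reduces Q. Between 65 and 95, its relative decline is roughly a third smaller for women and a quarter smaller for men. That unequal flattening could create an apparent sex difference.

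Proceed as follows.

1. Evaluate the equations at every visit, and locate crossovers by sex and height.
2. Convert scores using Q(new) = Q(old) × P(old) / P(new).
3. Calculate 100 × [P(a) − P(a + 1)] / P(a) for each reference. Disagreement among the 2012 groups signals a coding error.
4. Fit the same model of score against time, sex and their interaction, adjusting for entry age, under GLI 2023 and under Other, which preserves the 2012 trajectory. Compare who gets flagged. Using z scores does not remove the drift.
5. Plot s(a) if reference counts are available, looking for age trends.
6. Report both answers if they disagree, noting that societies recommend GLI 2023.

The weighting mechanism remains unconfirmed by refitting. With few very old reference subjects and no outcome validation of these differences, neither slope can be declared correct.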